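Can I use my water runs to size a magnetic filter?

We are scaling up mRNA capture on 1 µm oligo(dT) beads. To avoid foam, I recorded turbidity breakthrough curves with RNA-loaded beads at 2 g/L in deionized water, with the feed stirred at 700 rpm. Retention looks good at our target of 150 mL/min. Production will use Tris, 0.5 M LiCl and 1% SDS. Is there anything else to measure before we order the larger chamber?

People usually treat water as the worst case, assuming that salt can only clump beads and help capture, but with your buffer that order can reverse. Loaded beads can form agglomerates of about 3–6 µm within minutes in water, even with hard stirring. In LiCl with SDS they remain around 1.1 µm. Your filter may have been catching much easier targets than production will supply. Agglomerates also give less turbidity per gram, which further distorts the curves.

Repeat the runs in production buffer before ordering, starting with your highest bead concentration. Probe-sonicate before each run (about 50 kW/m³ for one minute in 0.4 L), and verify that binding capacity survives. Measure feed size at once and at five-minute intervals until the run ends, checking by microscope too. If it creeps upward, sonicate again or model the measured distribution. Choose the chamber from the single-bead curves.

RNA probably links the beads and SDS probably protects them, but that explanation is inferred. Unloaded beads and detergent-free buffer would help you test it.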